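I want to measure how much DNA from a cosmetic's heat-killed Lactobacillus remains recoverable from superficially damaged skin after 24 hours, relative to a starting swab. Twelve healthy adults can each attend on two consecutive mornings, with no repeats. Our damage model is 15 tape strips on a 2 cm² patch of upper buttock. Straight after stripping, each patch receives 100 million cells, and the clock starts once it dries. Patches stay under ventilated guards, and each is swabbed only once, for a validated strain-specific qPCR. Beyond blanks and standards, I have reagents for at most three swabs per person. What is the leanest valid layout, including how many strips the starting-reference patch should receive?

The measured quantity is the number of target copies lifted by a swab, and the desired result is the ratio of that number at 24 hours to its starting value. Because swabbing removes material and each patch is sampled once, the two values must come from separate patches. The starting patch must therefore represent what the other would have yielded just after drying.

Stripping changes the surface's roughness, moisture and adhesiveness, and so can change the fraction of a dose that a swab collects. An intact or lightly stripped reference would mix that difference with the effect of time. Both patches need the same 15 strips. Preparing them together on the first morning also matches the dose preparation and fits the two visits.

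Overnight repair could make the remaining DNA harder to lift, while shedding and degradation could remove it. These would need separating to measure total DNA in the skin, but all legitimately contribute to a change in recoverable DNA. A freshly dosed recovery patch on day two is thus unnecessary. Likewise, an intact 24-hour patch would address the effect of damage, which is outside the stated aim.

An undosed patch would measure background, but a validated strain-specific assay and a dose of 100 million cells make resident lactobacilli an unlikely influence, and blanks already cover handling contamination. Guards limit rubbing and transfer. Differences between patches add scatter, which random allocation keeps from becoming systematic bias across twelve people.

Use two matched patches per person, both given 15 strips and the same dose on the first morning, randomly assigned to sampling time. Swab the reference as soon as it dries and the other 24 hours after drying, then summarize the twelve within-person ratios. This takes 24 swabs and can confidently be expected to measure the stated quantity without a third patch.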